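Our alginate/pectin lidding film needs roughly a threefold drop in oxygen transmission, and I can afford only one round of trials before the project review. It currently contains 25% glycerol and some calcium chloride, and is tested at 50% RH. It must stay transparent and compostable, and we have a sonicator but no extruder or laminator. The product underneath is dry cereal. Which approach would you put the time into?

I'd put the time into replacing the glycerol with a smaller amount of sorbitol, with montmorillonite clay added in some of the batches. At 50% RH, 25% glycerol loosens the film considerably, so it is your biggest lever. Either change alone could fall short of threefold, but together they have a reasonable chance. More calcium is unlikely to deliver it.

1. Cast five formulations at equal thickness, with calcium unchanged: your current film, 15% glycerol, 20% sorbitol, 20% sorbitol with 5% clay, and 10% sorbitol plus 5% glycerol with 5% clay. All amounts are on polymer weight. The 15% glycerol film is the simplest possible fix, and the blend guards against sorbitol crystallising. If your current mix is below about pH 4 with the calcium in, add a sixth: 20% sorbitol with the chloride replaced by equimolar calcium propionate (1.68 g per gram of anhydrous chloride). It raises the pH, leaving more of pectin's acid groups ionised to crosslink. The oxygen benefit varies even in pectin films and may not carry over to an alginate blend at 50% RH, so judge it against the matching chloride film.

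2. Use unmodified sodium montmorillonite, which disperses in water. Swell it overnight at 1 to 2% in deionised water, sonicate for 15 to 20 minutes with cooling, and let coarse particles settle out. Stir in the polymer solution afterwards, since hard sonication shortens the chains. Add calcium last, because it clumps the clay.

3. Degas and dry at 35 to 40 °C. Also cast your two clay formulations about 50% thicker, which should cut transmission by a further third and is your best insurance against a near miss.

4. Condition everything for at least 48 hours at 50% RH. Reject hazy or cracked films before using instrument time, then measure three specimens of each survivor alongside the control.

5. Check folding and sealing to the tub, including after a few days at about 30% RH. Dry cereal draws water out of the lid, so brittleness is the main risk of cutting plasticiser.

Take forward the simplest film that meets the target and survives folding. If you can't get clay in time, or it causes haze, use the thicker film with sorbitol alone. Cellulose nanocrystals at 5 to 10% are better if you need entirely bio-based additives, though the gain is usually smaller. This little clay shouldn't hinder composting, but any certification would need to cover the new formulation and thickness.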